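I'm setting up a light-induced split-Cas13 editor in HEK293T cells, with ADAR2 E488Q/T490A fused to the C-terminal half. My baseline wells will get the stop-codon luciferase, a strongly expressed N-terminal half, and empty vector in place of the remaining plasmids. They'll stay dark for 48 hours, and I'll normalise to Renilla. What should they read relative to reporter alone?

Heavily expressing part of a switched-off system can give a surprisingly high baseline, because leftover activity adds up. Similarly, bacteria deprived of a sugar precursor still respond to a colicin needing that sugar, possibly through surviving receptor. In these editors, overexpressed hyperactive deaminase restores the reporter with no guide and causes most of the dark signal, with E488Q/T490A increasing both leak and induced editing.

For that to happen, however, the deaminase must be in the cells. Yours is on the C-terminal half, which these wells never receive. The N-terminal fragment cannot deaminate RNA, however much you express. Expect about the same normalised signal as reporter alone, including any ordinary readthrough. Run the wells as planned and use them as your baseline for cells without added deaminase.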